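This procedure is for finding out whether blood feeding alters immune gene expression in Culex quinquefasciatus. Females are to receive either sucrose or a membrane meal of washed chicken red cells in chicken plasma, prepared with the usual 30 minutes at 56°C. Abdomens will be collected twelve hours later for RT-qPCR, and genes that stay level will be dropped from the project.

Add a meal made with unheated plasma before dropping any gene. In Aedes albopictus at six hours, heating human plasma changes the expression of hundreds of genes, possibly by destroying complement. Culex on chicken plasma may or may not behave similarly, so check as follows.

1. Divide one batch of plasma, heating half at 56°C for 30 minutes and leaving half unheated. A shared batch keeps differences between birds out of the comparison.
2. Mix 500 μL of each portion with 500 μL of the same washed red cells, so that only heating differs.
3. Give one cohort the two meals and sucrose, so that age and rearing match.
4. At twelve hours, collect about four pools of five abdomens per diet to provide biological replication.
5. Measure your targets against a stable host reference and compare the blood meals directly. This isolates the effect of heating.
6. If the confidence interval excludes any difference that matters, continue with the heated meal and name it in your conclusion. Otherwise, report both meals separately and keep every gene that responds to either.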